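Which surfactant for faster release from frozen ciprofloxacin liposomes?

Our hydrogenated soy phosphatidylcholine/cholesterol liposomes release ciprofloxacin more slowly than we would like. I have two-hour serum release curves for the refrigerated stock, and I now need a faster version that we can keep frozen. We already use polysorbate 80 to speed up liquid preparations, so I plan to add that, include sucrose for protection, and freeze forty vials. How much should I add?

Best answer: Leave out the polysorbate 80, because it agglomerates these liposomes on freezing even with sucrose. Polysorbate 20 and Brij 30 tolerate freezing, but they mainly give you an initial burst. Freezing crystallizes the trapped ciprofloxacin, leaving less in solution to drive release, so the remainder escapes at roughly half the unfrozen rate.

If you need faster release throughout, keep the stock liquid and add 0.2–0.4% polysorbate 20 under hypotonic conditions. If a burst with a slow tail will do, try this:

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sucrose to lipid by weight.
2. Pilot 0.05%, 0.1% and 0.2% polysorbate 20, keeping unfrozen and surfactant-free frozen controls.
3. Equilibrate for thirty minutes and freeze 1 mL aliquots in liquid nitrogen.
4. Thaw at room temperature, vortex and assay promptly. Reject anything that settles or grows cloudier within thirty minutes.

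Expect about a tenth to a third of the drug to be free. That guidance rests on one formulation, so choose from your own post-thaw measurements before filling forty vials.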